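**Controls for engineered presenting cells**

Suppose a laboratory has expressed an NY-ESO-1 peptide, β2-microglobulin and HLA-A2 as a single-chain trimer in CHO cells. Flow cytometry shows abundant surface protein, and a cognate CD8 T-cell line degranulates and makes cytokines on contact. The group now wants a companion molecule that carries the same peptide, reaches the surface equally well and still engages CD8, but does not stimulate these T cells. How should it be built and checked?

Begin by replacing valine 152 with glutamate (V152E). Count from the first residue of the mature heavy chain, not from the start of the fusion protein. If only one construct can be made, this α2-helix change is the one to make.

The familiar alternative, K66A, disrupts many A2-restricted receptors, but a hotspot mapped with one peptide is an unreliable guide to another. T cells are so sensitive that a weakened ligand may still activate them. K66A can also reduce surface expression, possibly by loosening peptide binding, and the tether is no guarantee against this. The resulting control may be both stimulatory and scarcer than wild type. The CD8-binding knockout D227K/T228A is also unsuitable, since its activity returns when other HLA-A2 molecules on the cell supply CD8 binding.

First, transfect the candidate transiently, alongside other helix substitutions if resources allow. Each must carry the NY-ESO-1 peptide, because loss of recognition can be seen only in a molecule that would otherwise stimulate.

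Second, coculture with the T cells for about three hours and measure CD107a, IFN-γ and TNF. Retain a mutant only if all three fall to the level seen with untransfected cells.

Third, repeat the assay with stable clones whose HLA-A2 expression is high and matched to wild type. Any staining with a TCR-like antibody needs an irrelevant-peptide trimer beside it, as these reagents can cross-react at high density.

Fourth, test CD8 function. Put the mutation in a nonstimulatory trimer and coexpress it with a little wild-type agonist. The response should exceed that to the same amount of agonist alone, an effect called coagonism.

Support for V152E is limited to very few specificities in CHO cells and rests on activation rather than binding. Validate it for each receptor, and do not assume it works in other alleles. Residue 152 borders the groove and may alter the peptide's conformation, and coagonism means that the mutant is not inert beside an agonist.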